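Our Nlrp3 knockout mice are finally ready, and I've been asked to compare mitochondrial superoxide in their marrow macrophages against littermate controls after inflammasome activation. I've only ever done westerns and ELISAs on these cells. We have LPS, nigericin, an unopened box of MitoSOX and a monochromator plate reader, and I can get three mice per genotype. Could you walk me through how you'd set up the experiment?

Nigericin ruptures wild-type cells but spares knockouts, which can hide higher wild-type superoxide. I'd run everything with and without glycine, which limits rupture while leaving gasdermin D pores active. Pilot first:

1. Seed 50,000 macrophages per well overnight in black, clear-bottom 96-well plates, with both genotypes in triplicate.
2. Prime with 100 ng/mL LPS for 3 hours. Add 5 mM glycine for the last hour and all later steps.
3. Dissolve MitoSOX in DMSO, load at 2.5 µM in warm HBSS for 20 minutes, and wash.
4. Read a baseline at 510/580 nm, add 10 µM nigericin, and read every two minutes for 45 minutes at 37°C.
5. Include untreated, LPS-only, unstained and 10 µM antimycin A controls.
6. Compare baseline-normalized signals, treating each mouse as one replicate. Without glycine, trust only readings before parallel SYTOX Green wells turn positive.
7. Protection isn't guaranteed, so confirm glycine lowers wild-type LDH release to knockout levels (SYTOX still enters pores). Shorten the run if it doesn't, or if microscopy shows red nuclei.

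Save supernatants for an IL-1β ELISA to confirm activation. Flow cytometry is an alternative, but viability gating discards cells with open pores.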